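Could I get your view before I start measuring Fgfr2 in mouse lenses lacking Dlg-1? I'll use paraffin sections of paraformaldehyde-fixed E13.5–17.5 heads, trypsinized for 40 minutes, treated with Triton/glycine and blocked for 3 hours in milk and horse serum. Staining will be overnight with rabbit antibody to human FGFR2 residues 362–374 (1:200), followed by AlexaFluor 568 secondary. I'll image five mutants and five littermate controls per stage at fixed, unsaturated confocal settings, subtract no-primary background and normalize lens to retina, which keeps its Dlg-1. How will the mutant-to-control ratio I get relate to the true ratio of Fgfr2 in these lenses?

Let's start with what contributes to our signal. No-primary subtraction removes autofluorescence and secondary binding, but leaves any off-target binding by the primary, and lens also expresses Fgfr1 and Fgfr3. If half our control signal were off-target, a true ratio of 0.5 would read as 0.75. However, residues 362–374 lie in the extracellular stalk, which is similar in mouse and human Fgfr2 but diverges among the related receptors. Substantial cross-reaction is therefore unlikely, and nothing here points to binding of other lens proteins. If we had, say, 10% off-target signal, we would read 0.55.

Next we have trypsin, which could expose or cleave the epitope. Both genotypes get the same digestion after fixation, so its effect should largely cancel. We would need a marked genotype difference in accessibility to distort the ratio, and we have no particular reason to expect one. The retina, which retains Dlg-1, helps correct staining differences between sections.

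So we should get a ratio that follows the true one in direction and approximate size, probably compressed slightly toward 1. We can go ahead, comparing matched lens regions within each stage and reporting the result as relative Fgfr2 immunofluorescence.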